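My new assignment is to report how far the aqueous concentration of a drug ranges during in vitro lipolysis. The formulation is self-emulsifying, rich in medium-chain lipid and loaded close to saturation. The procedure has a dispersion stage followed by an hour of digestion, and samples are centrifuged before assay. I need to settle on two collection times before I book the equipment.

Most people would compare the beginning with the endpoint, expecting a steady change between them. But drug can enter dense oil and precipitate in the first minutes of digestion and then partly return, so I could miss the lowest value entirely. I will take my low sample about 5 minutes after adding enzyme and inhibit lipase immediately. My high sample comes just before the enzyme, while fine droplets keep drug in the supernatant. Few compounds have been examined this way, so I will check the timing with a pilot time course.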